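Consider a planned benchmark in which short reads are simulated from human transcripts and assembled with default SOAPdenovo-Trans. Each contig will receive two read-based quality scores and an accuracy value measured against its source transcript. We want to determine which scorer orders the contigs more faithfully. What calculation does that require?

Spearman correlation is normalized covariance between ranks. Such assemblies yield a fraction p of bottom-scored contigs, some accurate. Splitting the covariance gives

C = (1 − p)C_rest + pC_bottom + p(1 − p)ΔsΔa,

where Δs and Δa are the between-group differences in mean score rank and mean accuracy rank. Accurate contigs at the bottom shrink Δa. The last two terms differ between scorers and can overturn the ordering among the rest, which the total conceals.

Therefore, remove contigs in either scorer's bottom band, rerank, and recalculate. Because that subset is selected on the scores, report both the full and filtered correlations.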